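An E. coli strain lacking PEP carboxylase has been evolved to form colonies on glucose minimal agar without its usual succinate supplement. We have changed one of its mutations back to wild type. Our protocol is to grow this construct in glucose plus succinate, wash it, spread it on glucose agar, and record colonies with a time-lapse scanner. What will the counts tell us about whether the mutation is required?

Consider where a colony comes from. Even if the mutation is required, a cell can grow by acquiring a suppressor, a new mutation that does the same job. Plating N cells with suppressor fraction f gives about Nf colonies.

While suppressors are rare, a starting fraction f₀ becomes

f ≈ f₀ × exp(Δr × t),

where Δr is their growth-rate advantage and t is the preculture time. In glucose plus succinate, cells that use glucose better can have positive Δr. If Δr × t reaches 7, colonies become about a thousand times more common. Washing leaves f unchanged.

The remedy is therefore to shrink Δr. Keep succinate, but replace glucose with a substrate that enters above the block by another route, perhaps xylose. Keep glucose out of recovery plates too, and limit passaging. A substitute may reward the same bypass, so compare candidates, choosing one that supports both strains, preserves the evolved parent's phenotype, and gives the fewest escape colonies.

Plate about eight independent, washed precultures with and without succinate, alongside the parent, and scan for at least five days. Sequence the whole restored gene in escapers. If only the parent plates efficiently without succinate, necessity is supported.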